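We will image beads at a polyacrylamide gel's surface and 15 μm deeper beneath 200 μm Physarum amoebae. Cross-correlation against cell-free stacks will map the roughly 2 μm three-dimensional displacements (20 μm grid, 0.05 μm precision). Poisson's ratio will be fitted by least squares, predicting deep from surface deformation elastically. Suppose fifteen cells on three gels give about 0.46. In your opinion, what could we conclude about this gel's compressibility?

The way deformation changes with depth in an elastic gel depends on Poisson's ratio. Because the measured surface displacement serves as the boundary condition, the ratio can be fitted without knowing Young's modulus or the forces the amoeba exerts.

Both maps contain noise, which would matter if it swamped the change in predicted deep displacement between plausible ratios. For 2 μm displacements varying over roughly 100 μm, changing the ratio from 0.46 to 0.50 shifts the prediction at 15 μm depth by roughly 0.05 to 0.1 μm. That is already comparable to the precision of a single vector, and each cell supplies several dozen to a hundred vectors. Even allowing for correlation between neighbours, the random error should be of order 0.01 per cell, and smaller across fifteen cells. Noise in the surface map can also bias a least-squares fit, but this scales with the squared noise-to-signal ratio, roughly 0.06% here, which is too small to alter the interpretation. The three gels provide a check on casting variation.

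You could conclude that the gel is nearly incompressible, with a small but real compressibility at the strains and timescales these cells impose. A ratio of 0.46 corresponds to a bulk modulus about twelve times the shear modulus, and it is a sound value to use in your traction calculations.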